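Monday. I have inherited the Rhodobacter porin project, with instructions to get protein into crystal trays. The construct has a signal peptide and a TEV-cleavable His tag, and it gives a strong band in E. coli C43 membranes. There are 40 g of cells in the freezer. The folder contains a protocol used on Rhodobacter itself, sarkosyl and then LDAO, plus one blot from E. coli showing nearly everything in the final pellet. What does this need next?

The natural move is to try more detergents on that pellet, then declare the protein misfolded if they fail. But all those samples would already have seen sarkosyl, which can itself leave a recombinant porin insoluble in a detergent that extracts it from untreated membranes. Success in Rhodobacter doesn't guarantee anything in E. coli. The control I most need is membrane that has never met sarkosyl.

I'll prepare total membranes and take small portions with and without pretreatment, extracting each with LDAO, 1% SB3-14 or 5% Elugent. I'll blot equivalent amounts of every supernatant and pellet, including the sarkosyl wash. I also need a TEV digest in each detergent. SB3-14 can stop that enzyme, so the strongest soluble band won't settle my choice.

The evidence for this sarkosyl effect is narrow and its mechanism unknown. If a pretreated portion gives good recovery, I'll keep the wash. If direct Elugent wins, I'll start here:

1. I'll homogenise total membranes in 20 mM Tris-HCl pH 8.0, 150 mM NaCl and 5% (v/v) Elugent with EDTA-free protease inhibitors, then rotate overnight at 4 °C.
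2. I'll spin for an hour at 100,000 × g and save the supernatant.
3. After diluting fourfold to 1.25% Elugent, I'll recirculate it over nickel overnight at 4 °C.
4. I'll wash with 0.25% Elugent and 30 mM imidazole in buffer, then elute at 250 mM imidazole.
5. I'll cleave with His-tagged TEV overnight at room temperature, dialysing to 10 mM imidazole, and collect the flow-through from a second nickel pass.
6. Since Elugent is a mixture, I'll gel filter into 0.45% (w/v) C8E4 for the trays.

The columns will take over sarkosyl's job of removing inner membrane proteins. Only then will I judge folding, from oligomeric state on gel filtration and the mobility of unheated versus boiled samples.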